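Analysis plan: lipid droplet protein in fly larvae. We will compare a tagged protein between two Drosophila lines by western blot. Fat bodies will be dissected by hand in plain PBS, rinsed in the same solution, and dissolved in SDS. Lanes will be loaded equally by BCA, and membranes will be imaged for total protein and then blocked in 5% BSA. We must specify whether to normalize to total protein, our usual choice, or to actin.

Total protein becomes a misleading denominator when protein added during preparation reaches the lysate. This is known in human adipocytes isolated with BSA, where albumin can withstand washing and be counted as cellular material.

Our tissue will be collected in PBS alone. BSA first appears at blocking, after both the assay and the total protein image, so it cannot contribute to either and gives us no reason to switch to actin.

We will divide each target band by its lane's total protein signal, keeping both within the linear range, and compare those ratios between lines.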